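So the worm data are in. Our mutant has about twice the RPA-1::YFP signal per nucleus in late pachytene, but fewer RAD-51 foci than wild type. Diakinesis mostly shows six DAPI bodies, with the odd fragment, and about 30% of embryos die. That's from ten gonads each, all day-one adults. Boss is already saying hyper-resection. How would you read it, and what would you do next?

I'd read this first as a partial defect in replacing RPA with RAD-51. Hyper-resection could raise RPA, but alone it would usually give normal or stronger RAD-51 staining. Six DAPI bodies suggest that crossovers mostly form, while the fragments and dead embryos suggest that some breaks are repaired badly. Longer tracts could still follow from poor loading, so your boss may be partly right.

Here is the order I'd work in.

1. Rescore your existing gonads by zone, measuring RPA focus number and brightness separately, with the gonad as the replicate. Low RAD-51 throughout favours a loading or stability defect, whereas a shifted peak suggests altered timing. Exclude apoptotic nuclei, which can skew late pachytene intensities.

2. Irradiate mutant and wild type with about 10 to 20 Gy and stain at 1 and 4 h. Plenty of RPA with little RAD-51 supports defective loading. Include partial brc-2 RNAi for comparison if you can.

3. Start a spo-11 cross now. RPA that persists without meiotic breaks points to replication damage or aggregates, especially if the mitotic zone is bright too.

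4. Stain endogenous RPA-1 and RAD-51 in the mutant without the transgene, because tagged RPA can vary in expression or aggravate a mild defect. Check RAD-51 levels by western as well.

5. Test resection genetically by removing exo-1, with the single mutant alongside. If RPA falls and both RAD-51 and viability recover, excess resection becomes a good explanation. A lack of rescue is less informative, because other nucleases overlap with EXO-1.

If those remain ambiguous, you'll need a physical measurement, such as restriction-protection qPCR at an inducible break or END-seq, though both are substantial work in worms. Until then, I'd describe the phenotype as RPA accumulation with reduced RAD-51 foci, since brightness alone can't distinguish longer ssDNA from the same ssDNA carrying more RPA.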